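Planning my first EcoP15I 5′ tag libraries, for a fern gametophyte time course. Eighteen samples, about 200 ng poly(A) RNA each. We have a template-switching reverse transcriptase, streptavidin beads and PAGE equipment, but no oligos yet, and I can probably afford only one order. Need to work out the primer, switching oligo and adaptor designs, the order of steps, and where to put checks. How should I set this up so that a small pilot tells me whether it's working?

I'd use template switching, limited PCR, digestion, streptavidin capture and adaptor ligation, adding indexes last so all samples share the expensive oligos. If you don't specifically need short tags, sequencing the 5′ ends without digestion is simpler and maps better in ferns.

Give the switching oligo 5′ biotin-TEG, a unique PCR handle, an eight-base UMI, the EcoP15I site facing the transcript, and three riboguanosines. The enzyme cuts 25/27 bases away, so anything after the site shortens your tag. It prefers two head-to-head sites, so put another inward-facing site in the RT primer's handle. Order both random and anchored oligo(dT) versions, forward and reverse cDNA PCR primers with 5′ biotin-TEG, and 18 index pairs. The adaptor needs a phosphorylated, two-base degenerate 5′ overhang. Before ordering, assemble the whole library on paper and have your sequencing facility check it.

Put 5′ biotin-TEG on the oligo(dT) primer too. It can reduce byproducts containing that primer's sequence, possibly by hindering switching at its 5′ end. Poly(A) ends will also bind the beads, but shouldn't amplify if you index from the adaptor and the switching oligo's unique handle.

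Pilot both RT primers on 25 to 50 ng of spare RNA, alongside no-RNA and no-RT controls. Start with 1 µM switching oligo and 0.1 to 0.5 µM primer for 90 minutes at 42°C. Clean up, choose PCR cycles by qPCR (often 12 to 16 for low inputs, but about three can suffice with 100 ng or more of poly(A) RNA), and amplify. Do two 0.7× SPRI cleanups before digestion, because primer joined directly to switching oligo can later yield tag-sized junk. Digest for two hours at 37°C with ATP, capture, ligate on the beads, wash, index for 8 to 12 cycles, and purify by PAGE.

Save an aliquot at every step. Look for a broad cDNA smear absent from the controls, a released tag fragment after digestion, and a final band of your calculated size that depends on ligase. If cutting is poor, try fresh ATP and sinefungin.

Sequence about 100,000 reads per pilot library, with PhiX to offset the constant bases. Before filtering, count reads containing RT primer sequence in either orientation. Proceed if those are rare and most tags map, cluster at transcript starts and show little UMI duplication. Random priming usually recovers long transcripts better, while oligo(dT) gives less rRNA. Then randomize time points across preparation batches.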